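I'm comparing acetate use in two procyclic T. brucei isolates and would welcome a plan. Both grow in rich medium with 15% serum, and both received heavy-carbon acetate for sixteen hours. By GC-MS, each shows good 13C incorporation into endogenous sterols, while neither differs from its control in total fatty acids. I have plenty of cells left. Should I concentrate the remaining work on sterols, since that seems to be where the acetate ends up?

With that much serum, your cells can stock a large fatty acid pool by scavenging. It need not receive more acetate than the sterols, and equal incorporation spread through five to ten times more material can look like background.

Keep both classes. Compare independently estimated tracer carbon per pool carbon with your control variation. If they are close, label both isolates with [1-14C]acetate in identical medium, transesterify the lipids and count the chromatographically separated ester and sterol bands. Convert dpm to nanomoles using the medium's specific activity, per hour and cell. Radioactivity can reveal synthesis that abundance conceals.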